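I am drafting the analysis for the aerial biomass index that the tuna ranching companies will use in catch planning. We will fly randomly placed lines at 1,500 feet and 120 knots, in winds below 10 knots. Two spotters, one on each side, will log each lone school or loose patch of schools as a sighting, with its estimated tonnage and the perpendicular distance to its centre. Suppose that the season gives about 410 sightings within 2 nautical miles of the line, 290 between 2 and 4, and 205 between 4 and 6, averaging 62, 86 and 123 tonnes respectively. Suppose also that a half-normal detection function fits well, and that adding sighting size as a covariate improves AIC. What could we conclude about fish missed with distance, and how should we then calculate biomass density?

At first sight, sightings halve with distance and their mean size doubles, which suggests that small schools are being missed. But the index concerns tonnage, so I want the totals in these equally wide bands. They are 410 × 62 = 25,420 tonnes, 290 × 86 = 24,940 tonnes and 205 × 123 = 25,215 tonnes. Recorded biomass is essentially flat.

Random lines should put equal biomass in each band on average, so I can dismiss a real outward increase masking losses. If half the sightings are truly missed in the outer band, they must hold very little tonnage, or sampling noise must be hiding the loss.

What else would halve the count and double the size? A sighting can be a school or a patch. Spotters may separate nearby schools but merge distant ones, conserving tonnage while reducing sightings. That could produce both the good half-normal fit and the improved AIC without any extra fish being missed. Correcting those sightings for detection would then add fish already counted, even with size as a covariate.

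Could real losses instead be concealed by overestimating distant tonnage? I cannot exclude that, although the errors would have to cancel closely in both outer bands. Nor would flat totals reveal fish missed equally at all distances, such as those swimming too deep.

I would conclude that these results show no appreciable loss of biomass with distance out to 6 nautical miles, and use a strip estimate without the half-normal correction. The total is 25,420 + 24,940 + 25,215 = 75,575 tonnes over a width of 2 × 6 = 12 nautical miles. For L nautical miles flown, density is 75,575/(12L) tonnes per square nautical mile, with uncertainty estimated by resampling whole lines.

I am fairly confident in this as an index of surface-visible biomass, but less sure that merging is the mechanism. My one precaution would be to overfly a sample of distant sightings, recounting their schools and re-estimating their tonnage at close range.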